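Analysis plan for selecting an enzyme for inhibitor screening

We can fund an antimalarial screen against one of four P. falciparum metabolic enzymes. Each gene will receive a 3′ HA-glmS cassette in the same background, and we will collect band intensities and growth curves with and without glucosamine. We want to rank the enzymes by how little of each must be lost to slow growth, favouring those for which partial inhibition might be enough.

The customary analysis plots growth against the fall in HA signal within each line, but this assumes that every untreated line starts at the normal level. Tagging pfut more than doubles its expression, so an apparent loss of two thirds is a real shortfall of only about a quarter. A similar rise in one candidate could make us discard a good target as tolerant of depletion. We will therefore rank on protein relative to the untagged parent.

1. The parent and each tagged line will be cultured with and without 5 mM glucosamine.
2. Samples will be taken near 120 hours, with stages matched to allow for slower cycling in tagged lines.
3. Each enzyme will be measured against tubulin using an antibody to its native form. Where none exists, we will use efficiency-corrected RT-qPCR in the coding region and flag the result as an RNA proxy.
4. We will tabulate untreated tagged over untreated parent, treated tagged over untreated tagged, and their product. The product will be plotted against growth.
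5. All cultures will be followed for three cycles to catch delayed effects and confirm that the parent is unaffected by treatment. Growth defects in untreated lines will be reported separately.

The reason for the pfut rise is unsettled. The glmS sequence might stabilise RNA or boost transcription, or any insertion there might disturb normal 3′ regulation. Our comparison cannot separate these possibilities, but the correction is the same under each. How widely other loci shift is also uncertain, so each candidate gets its own measured baseline.

Candidates whose growth slows with modest depletion below the parental level will rank highest. Any that keep growing with near-parental protein will go to stronger depletion or conditional deletion before being ranked.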